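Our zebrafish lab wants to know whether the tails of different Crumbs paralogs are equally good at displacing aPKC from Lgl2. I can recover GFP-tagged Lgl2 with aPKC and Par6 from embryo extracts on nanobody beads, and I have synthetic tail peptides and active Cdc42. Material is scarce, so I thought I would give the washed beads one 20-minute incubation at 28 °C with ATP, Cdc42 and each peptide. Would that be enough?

That endpoint would probably show extensive release in every tube. The main problem is that purification seems to leave aPKC without its product ADP. Crumbs and Cdc42 apparently act by helping that ADP out, so once it is gone, ATP needs neither. Cooling alone will not fix this.

Spend your first embryos on three reactions: unloaded beads with ATP, ADP-loaded beads with ATP, and loaded beads with ATP, Cdc42 and your best-characterized tail. Look for fast, slow and restored release, respectively. The evidence for this mechanism is indirect, and fish complexes may differ.

To load, use 10 µM ADP in Tris-buffered saline, pH 7.4, with 10 mM MgCl2. Tentatively allow 10–15 minutes and leave it in, increasing time or ADP if rapid loss persists. Work at 16 °C. After a baseline aliquot, add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM tail, chased straight away by 100 µM ATP. Harvest at 2.5, 5, 10 and 15 minutes, and compare the paralogs by their initial decline in baseline-normalized aPKC/Lgl2. Dilute the peptides if they tie.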